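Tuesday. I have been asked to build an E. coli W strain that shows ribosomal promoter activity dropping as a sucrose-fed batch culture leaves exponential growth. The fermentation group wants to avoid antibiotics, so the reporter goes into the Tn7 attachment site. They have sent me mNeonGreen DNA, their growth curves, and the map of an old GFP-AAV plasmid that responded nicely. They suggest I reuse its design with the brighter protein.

Copying that design changes two things that affect the tag. Going down to one copy shrinks the protein supply, and AAV could then leave nothing visible, however strong the promoter. I would also be moving to mNeonGreen, which loses unusually much signal when tagged. The old plasmid's success therefore tells me little.

I'll use ASV. It sounds too sluggish, but on chromosomal mNeonGreen I can expect a half-life of roughly an hour while keeping over half the light.

I also need an untagged twin at the Tn7 site, plus plain W, to see how much room I have above autofluorescence. Other groups have had mixed results with these tags, so I must time the decay myself. Once I've confirmed drug sensitivity and intact ClpXP, I'll stop translation with chloramphenicol plus spectinomycin and read every ten minutes for three hours. I'll subtract background, normalize to density, and see when tagged over untagged halves.

That needs doing in both exponential and early stationary cultures, followed by a known shutoff. I won't assume it holds through long starvation.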